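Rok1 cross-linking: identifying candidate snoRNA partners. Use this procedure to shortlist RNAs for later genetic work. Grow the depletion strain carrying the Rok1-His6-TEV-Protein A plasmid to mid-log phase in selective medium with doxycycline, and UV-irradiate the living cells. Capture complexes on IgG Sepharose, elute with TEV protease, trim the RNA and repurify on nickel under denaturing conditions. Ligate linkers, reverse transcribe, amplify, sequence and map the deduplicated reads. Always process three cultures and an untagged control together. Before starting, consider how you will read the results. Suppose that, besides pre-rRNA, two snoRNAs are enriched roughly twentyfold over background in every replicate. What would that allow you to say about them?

What I'm counting is RNA fragments that stay with Rok1 through two purifications. UV links RNA to protein only at very close range, and the denaturing nickel step removes most indirect passengers. Abundant snoRNAs could stick to the resin, but then I'd expect similar recovery from the untagged control. Twentyfold enrichment in three cultures after deduplication is hard to explain by stickiness or amplification.

I also wonder whether the tag impairs Rok1 or blocks contacts. Rok1 is essential, so growth with the native copy depleted argues that the tagged protein works, and pre-rRNA recovery suggests it reaches its normal substrate. Local obstruction would mainly lose contacts. Creating two reproducible partners would require substantial mistargeting, which nothing here suggests.

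I'd therefore say that both snoRNAs reproducibly cross-link to Rok1 in living cells and are strong candidates for direct partners, well worth the genetic follow-up. Contact could occur within a shared pre-ribosome, so I wouldn't yet claim that Rok1 unwinds or releases them. I'd use the read peaks and cross-link-induced deletions to choose sites to mutate.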